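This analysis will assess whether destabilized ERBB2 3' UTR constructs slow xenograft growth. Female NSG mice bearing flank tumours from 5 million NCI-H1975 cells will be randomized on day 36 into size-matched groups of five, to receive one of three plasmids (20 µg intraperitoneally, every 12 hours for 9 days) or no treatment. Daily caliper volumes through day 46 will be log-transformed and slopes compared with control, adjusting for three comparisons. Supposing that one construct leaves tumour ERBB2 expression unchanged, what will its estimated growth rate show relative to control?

Calipers measure the bulk of the lump, including tumour cells, stroma, fluid and necrotic tissue. Your slope therefore responds to anything that changes net expansion, whether or not ERBB2 is involved. If the construct does nothing in the tumour, the remaining difference between groups is 18 injections carrying 360 µg of DNA in total.

Could that exposure slow growth by itself? Bacterial DNA and contaminating endotoxin can stimulate innate immunity, but NSG mice lack the T, B and functional NK cells that deliver much of the resulting antitumour response. Their myeloid cells remain, but naked DNA is rapidly degraded, and you are injecting far from an established flank tumour. Handling is partly shared, since controls are also measured daily. As a rough illustration, with a five-day doubling time, cutting the slope by a quarter would require tumours about 30% smaller after ten days. Clean plasmid and injection stress are unlikely to do that unless the mice become ill, which body weights should reveal.

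The insert could also act on other transcripts, but this would require substantial delivery to the tumour and an effect on a growth-limiting target. Nothing described makes that likely.

I would expect this construct's growth rate to be close to control, with a slope difference near zero and an adjusted confidence interval that probably includes zero. That would not exclude a small effect. If it did clearly slow growth, an empty-vector group on the same schedule would help separate the insert from the injections and backbone.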